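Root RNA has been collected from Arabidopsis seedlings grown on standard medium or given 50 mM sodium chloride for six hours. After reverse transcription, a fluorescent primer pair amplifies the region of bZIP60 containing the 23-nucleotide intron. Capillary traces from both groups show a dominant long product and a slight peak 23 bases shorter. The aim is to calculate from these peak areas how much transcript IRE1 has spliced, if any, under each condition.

The calculation follows from the two sources of the short peak. One is spliced RNA. The other is unspliced template that yields a spliced-size product during PCR, probably because of its double hairpin.

Let p be the true spliced fraction, and let b be the fraction of signal from unspliced template that appears at the short position. With molar signals S and U, the observed fraction is f = S / (S + U). A third, slower peak is probably heteroduplex with one strand of each form, so half goes to each. If both forms amplify comparably and respond linearly, then

f = p + b × (1 − p).

When p is zero, f equals b. Thus a reproducible, correctly sized peak can appear without IRE1 activity. Rearranging gives

percent spliced = 100 × (f − b) / (1 − b).

Everything depends on measuring b, which requires amplifiable template with p equal to zero. Water and no-RT reactions supply no such template, but genomic DNA does. Amplify it in replicate at approximately the roots' unspliced input, with identical primers, polymerase and cycling, and load it on the same run. There is no established value of b to borrow. IRE1 double mutant cDNA, where available, additionally covers reverse transcription.

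Now test the linearity assumption with template dilutions. If U saturates whenever S is detectable, the denominator is too small and f is inflated. S must then be calibrated alone. Process in vitro transcribed spliced RNA like the samples, starting with roughly 1 to 1,000 copies, and fit area against copies over the linear range. Multiply the interpolated copies N by the cDNA dilution factor D, divide by the micrograms of RNA m, and remove the genomic background B expressed on that scale:

spliced copies per microgram = N × D / m − B.

Finally, background varies, so require the uncorrected signal to exceed its mean by three standard deviations. The mutant should correct to about zero, and DTT-treated roots should be clearly positive. Anything below the threshold is "no splicing detected above background," which does not prove that p is zero.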